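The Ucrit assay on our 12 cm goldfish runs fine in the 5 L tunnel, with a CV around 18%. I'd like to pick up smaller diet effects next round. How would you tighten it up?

An 18% CV is normal, and much of it is probably consistent individual variation, so I'd swim each fish before and after the diet and use baseline Ucrit as a covariate. With a repeatability of 0.7, that roughly halves the fish needed. Swimming ten fish twice, a week apart, will estimate yours.

Detecting a 10% difference at 80% power would then take about 27 fish per diet instead of 52, before allowing for tank effects. Use at least four tanks per diet and include tank in the model.

Keep your protocol, with consistent fasting, temperature and time of day, and have one person call fatigue blind to diet. Photograph or tag the fish at baseline so you can match them up, and remeasure length, depth and width, since diet may also change growth. If one diet gives stouter fish, check a subset in a wider tunnel, because a tighter fit can lower Ucrit even after blocking correction.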